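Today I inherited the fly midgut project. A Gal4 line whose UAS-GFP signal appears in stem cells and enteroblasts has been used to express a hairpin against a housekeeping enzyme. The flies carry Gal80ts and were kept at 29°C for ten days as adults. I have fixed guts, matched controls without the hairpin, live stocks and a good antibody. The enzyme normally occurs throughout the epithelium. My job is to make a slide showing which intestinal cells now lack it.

I could color in the green progenitors and stop, but that would only show where GFP is detectable. Much weaker Gal4 activity might still silence the gene. In the ovary, c587 RNAi can deplete GFP-negative cap cells along with escort and early follicle cells, even after rearing at 18°C and warming only the adults. I can't transfer that map to the gut, so this driver needs its own.

Gal80ts limits developmental knockdown, but it won't block weak activity at 29°C. Also, enteroblasts become enterocytes, and I shouldn't assume they restore the enzyme when GFP fades.

I'll stain both groups together and identify cells without relying on Gal4, using large polyploid nuclei for enterocytes and Prospero for enteroendocrine cells. For each type, in the same gut region, I'll subtract background and divide the knockdown intensity by the control intensity. Dark neighbors can't be my baseline, since they are among the cells in question.

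Then I'll check a second hairpin and some unshifted flies. Until the staining is scored, the slide will label GFP-negative cells as untested.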